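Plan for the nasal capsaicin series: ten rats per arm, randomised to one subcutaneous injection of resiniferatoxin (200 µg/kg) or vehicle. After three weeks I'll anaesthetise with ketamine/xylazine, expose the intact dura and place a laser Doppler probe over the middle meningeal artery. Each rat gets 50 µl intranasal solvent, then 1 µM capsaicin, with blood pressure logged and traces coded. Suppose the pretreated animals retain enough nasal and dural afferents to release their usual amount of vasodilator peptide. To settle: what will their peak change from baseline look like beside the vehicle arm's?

Nasal capsaicin activates trigeminal afferents, and the resulting release of peptide in the dura, chiefly CGRP, dilates the artery. If release is normal, a smaller response would require vessels less able to answer it. Could resiniferatoxin have damaged the vessels themselves? Some arterial smooth muscle does carry TRPV1, and activating it causes constriction, but that is an acute effect. The lasting injury from a single dose falls on sensory neurons, and I am recording three weeks later. CGRP relaxes smooth muscle through its own receptor and cAMP, with no need for TRPV1, so there is little reason to expect that response to be lost.

Both arms share the anaesthetic and surgery, each rat's solvent trial accounts for the instillation, and the pressure record will identify any passive change in flow. With the same peptide release acting on responsive vessels, the pretreated rats should show a transient rise after capsaicin and little after solvent. Their peak percentage increase from baseline should be about the same as the vehicle arm's, within ordinary scatter between animals.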